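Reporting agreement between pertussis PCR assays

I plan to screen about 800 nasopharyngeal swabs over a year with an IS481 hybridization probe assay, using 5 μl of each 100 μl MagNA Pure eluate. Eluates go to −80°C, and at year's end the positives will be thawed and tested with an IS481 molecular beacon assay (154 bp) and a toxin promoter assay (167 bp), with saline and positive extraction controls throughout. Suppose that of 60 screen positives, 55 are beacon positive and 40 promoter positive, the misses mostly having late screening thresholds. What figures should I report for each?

IS481 occurs at roughly 200 copies per B. pertussis genome, whereas the toxin promoter occurs once. A weak specimen can therefore supply IS481 targets to a 5 μl aliquot that contains no promoter copy, which fits the misses having late thresholds. Storage at −80°C with one thaw should cost little DNA, far too little to rival that difference.

Report positive percent agreement with the screening assay. For the beacon assay, this is 55/60, or 91.7% (Wilson 95% confidence interval about 82–96%). For the promoter assay, it is 40/60, or 66.7% (about 54–77%). Give the screening positivity as 60/800, or 7.5%, and show the screening threshold cycles for concordant and discordant specimens.

State that only screen positives were retested, so these figures describe how often a positive screen was confirmed. Negative agreement, overall agreement and kappa would require testing screen negatives, and clinical sensitivity would require an independent reference. Describe the 20 promoter-negative specimens as IS481 screen positive without species confirmation, since B. holmesii also carries IS481.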